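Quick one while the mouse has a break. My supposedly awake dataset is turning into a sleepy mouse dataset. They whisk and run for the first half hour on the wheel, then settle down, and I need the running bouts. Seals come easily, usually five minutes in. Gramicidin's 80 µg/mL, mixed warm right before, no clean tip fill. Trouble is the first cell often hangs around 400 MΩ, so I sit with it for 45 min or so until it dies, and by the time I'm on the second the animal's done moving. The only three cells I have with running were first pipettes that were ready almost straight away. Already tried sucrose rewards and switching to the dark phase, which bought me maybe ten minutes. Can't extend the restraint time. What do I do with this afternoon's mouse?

Give up on slow cells early. With warm, fresh gramicidin at 80 µg/mL, cortical patches that are going to work usually open within ten minutes of sealing, so waiting on a 400 MΩ cell spends the whole running period on one that rarely comes good. This afternoon, start a timer at the seal and check access every 30–60 seconds. If it is still above 100 MΩ at ten minutes, change the pipette, even if it is drifting slowly down. With seals taking five minutes, that gives you two or three attempts while the mouse is active. The cutoff is a rule of thumb, so adjust it if your good traces suggest otherwise.

Have everything ready before head fixation, including six to eight pulled pipettes, the amplifier and a timer. Fill each pipette just before use, move slightly sideways for each penetration, and start recording at the seal so you catch bouts as access improves. If the mouse is already used to a braked wheel, keep it braked until a cell opens, which may save some running for later. I wouldn't introduce that today.

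Keep the gramicidin at 80 µg/mL, since it seals well and sometimes works quickly. If three pipettes in a row stall, sonicate a fresh, warm dilution and use slightly larger tips, around 4–5 MΩ, before you consider waiting longer. Leave promptly if a seal shows neither spikes nor synaptic activity, as it may not be on a neuron.

Opening within minutes is normal with this mix, but do check that the cells are really perforated. Look for a smooth fall in resistance rather than a sudden step, including in your existing three. With a high-chloride internal, rupture also shifts the GABA reversal towards 0 mV.

If you get a good cell after the mouse settles, a brief air puff to the flank often starts a bout, provided your protocol allows it. Label those separately, since they include startle. Otherwise, keep the cell as quiet wakefulness data. Should running cells remain scarce, whole-cell is much faster for any measurements that don't need native chloride.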